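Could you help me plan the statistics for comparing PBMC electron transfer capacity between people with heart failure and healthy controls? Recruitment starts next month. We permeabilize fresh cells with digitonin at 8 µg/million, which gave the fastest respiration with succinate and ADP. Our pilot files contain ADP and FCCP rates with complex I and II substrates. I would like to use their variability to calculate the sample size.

Validate the digitonin first, or your calculation may rest on detergent inhibition. PBMC titrations are biphasic, and their maximum overshoots the appropriate dose. Check whether your pilot FCCP rates (E) lie below the ADP rates (P).

Then perform full runs on healthy cells at single doses spanning 2–6 µg/million. Keep the dose where E approximately equals P and neither has dropped. Underdosing underestimates P, while overdosing suppresses E and eventually both. Evidence for this is thin, so verify it across donors. Estimate your variance from new runs at that dose.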